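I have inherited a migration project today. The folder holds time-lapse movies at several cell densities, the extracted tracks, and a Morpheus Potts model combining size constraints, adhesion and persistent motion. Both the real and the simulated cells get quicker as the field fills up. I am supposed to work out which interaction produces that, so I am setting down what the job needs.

Above all, I must rerun the full density series with ConnectivityConstraint added and nothing else altered. Area and perimeter penalties let a cell's pixels separate, so propulsion can drive it piecemeal through a neighbour. That can turn a slowdown into a speed-up, and replicates would simply repeat the error.

To see whether it is happening, I'll watch crowded runs with one colour per cell, since centroids conceal it. I'll count connected components, respecting periodic boundaries, and graph the share of broken cells at each density.

The constraint refuses some moves, so isolated cells need checking and perhaps recalibrating. The affected parameter range isn't established, which means trying several plausible propulsion strengths and contact energies. If the rise goes when the fragments go, I'll call it an artefact. If it stays, I'll drop adhesion, any alignment and the other terms one by one.

Then I need more than speed. I'll use each field's observed density, discard equilibration, and take displacements over about 50 Monte Carlo steps to suppress jitter. From unit directions e, I'll calculate C(τ) = ⟨e(t)·e(t+τ)⟩, fit φ·exp(−τ/τp) without lag zero, and look at the fit. Speed and τp should both follow the experimental trends, and speed climbing alone would worry me. I'll compare clustering and neighbour alignment as well, though poor models also make local streams.

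Should intact cells fail, the movies will guide what I add. Actin feedback or simple pseudopods may still slow in crowds. Pseudopods that pull and adhere at their tips can raise both speed and persistence without contact-triggered retraction. Support for that is only qualitative, is limited to one cluster-forming line, and doesn't cover clusters loosening at high density, so I'd test it against our footage. Even success would show only sufficiency. Ruling out soluble signals needs bench work.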